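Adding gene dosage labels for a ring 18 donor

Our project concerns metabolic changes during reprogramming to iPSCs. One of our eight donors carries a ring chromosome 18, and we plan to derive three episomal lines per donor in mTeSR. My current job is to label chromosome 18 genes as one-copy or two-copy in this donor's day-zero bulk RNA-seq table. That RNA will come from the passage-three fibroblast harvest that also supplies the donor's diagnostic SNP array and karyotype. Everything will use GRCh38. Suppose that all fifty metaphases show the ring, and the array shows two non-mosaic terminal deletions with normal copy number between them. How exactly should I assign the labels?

These labels depend on the cells supplying the RNA having the genotype that was measured. Rings are mitotically unstable and can be lost, doubled or replaced by a second copy of the normal homologue, with the corrected cells sometimes taking over during reprogramming. That is the strongest case against a fixed label, but it concerns later cultures. Here the RNA, array and karyotype all come from one fibroblast harvest.

A hidden subpopulation in that harvest is also unpersuasive. Fifty ring-bearing metaphases put ring-free dividing cells below about six percent with 95% confidence, and the array, which includes nondividing cells, independently shows non-mosaic deletions. A few aberrant cells would not change the integer copy number appropriate to a bulk sample. Rings can carry duplications beside the fusion point, but normal copy number between the deletions excludes those at the array's resolution.

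Ring formation might alter the expression of retained genes, and deleted genes need not fall to half their usual output. Neither affects a label describing DNA dosage, so expression values should play no part in the assignment. With a shared genome build, what remains is an interval comparison. Each breakpoint lies between the innermost deleted probe and the first retained probe, and a gene crossing or entering that gap cannot be given a reliable whole-gene count.

Intersect the GRCh38 gene spans with the array segments. Label genes wholly within either terminal deletion as one-copy, and genes wholly within the retained segment as two-copy. Mark any gene overlapping a breakpoint interval as partial or unresolved. I am confident in these labels for the day-zero table, and no further testing is needed.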